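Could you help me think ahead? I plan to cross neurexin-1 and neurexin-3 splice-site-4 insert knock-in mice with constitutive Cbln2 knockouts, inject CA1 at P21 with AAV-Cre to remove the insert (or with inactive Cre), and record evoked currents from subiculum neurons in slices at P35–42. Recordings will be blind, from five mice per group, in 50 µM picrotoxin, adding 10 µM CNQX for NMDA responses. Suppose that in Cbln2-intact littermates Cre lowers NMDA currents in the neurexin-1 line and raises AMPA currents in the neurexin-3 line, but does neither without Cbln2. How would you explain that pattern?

The natural reading is that both neurexins signal through Cbln2. The splice-site-4 insert lets presynaptic neurexin bind Cbln2, which bridges to postsynaptic glutamate delta receptors. Insert-containing neurexin-1 enhances NMDA responses, whereas insert-containing neurexin-3 suppresses AMPA responses. Cre reverses each effect, but without Cbln2 there is no bridge left to break.

Could compensation for lifelong Cbln2 loss explain the pattern instead? Extra Cbln1 would replace the bridge and tend to preserve the Cre effects, which is the opposite of your result. Any developmental shift in baseline is shared by knockouts receiving active and inactive Cre, and a general change in synaptic strength would hardly hide both a fall in one current and a rise in another. Neurexins or delta receptors would have to become almost wholly ineffective for some reason other than missing their linker, which is a much more strained explanation.

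The straightforward interpretation therefore holds. Cbln2 is required at these synapses both for neurexin-1's enhancement of NMDA responses and for neurexin-3's suppression of AMPA responses.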